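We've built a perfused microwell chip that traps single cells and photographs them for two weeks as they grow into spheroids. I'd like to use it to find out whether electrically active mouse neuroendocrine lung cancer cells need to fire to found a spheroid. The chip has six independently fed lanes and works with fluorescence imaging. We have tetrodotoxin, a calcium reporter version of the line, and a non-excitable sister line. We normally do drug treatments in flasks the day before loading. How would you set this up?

The natural first attempt is to treat a flask for a day, load the cells and perfuse plain medium. That would wash the blocker away just as the measurement begins. Excitable cells can compensate while silenced and become overactive when freed, so you could get extra spheroids and wrongly decide that firing holds them back. What matters most is having the drug in the feed for the whole fortnight.

1. Assign three lanes to the excitable line. One gets vehicle throughout. One gets 1 µM tetrodotoxin throughout. The third gets 24 hours of drug in the flask and plain medium on the chip, and should be regarded as possibly stimulated.
2. Give the sister line the same three conditions. A response there would point to something other than firing.
3. For the continuous lanes, include drug in the rinses, loading suspension, primed tubing and every reservoir refill, so that the cells are never released by accident.
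4. Image calcium at baseline, during block and repeatedly after drug removal. Check that suppression persists late in the run, and confirm by patch clamp off the chip if you can.
5. Measure phospho-CREB in parallel dishes at matching times. A surge after removal supports rebound.
6. Score the fraction of single-cell wells that yield spheroids. Early viability may be identical in all lanes.
7. Repeat on separate chips with fresh cultures, rotating the lane assignments.

Conclude that firing promotes spheroid formation if verified, uninterrupted block lowers that fraction and the sister line is unaffected. A rise in the pretreated lane is consistent with this.

Don't substitute a rest period before loading, because nobody knows how long the rebound lasts. It has been inferred from signalling and growth in only a few lines, so use your first chip to gauge its size in this format.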